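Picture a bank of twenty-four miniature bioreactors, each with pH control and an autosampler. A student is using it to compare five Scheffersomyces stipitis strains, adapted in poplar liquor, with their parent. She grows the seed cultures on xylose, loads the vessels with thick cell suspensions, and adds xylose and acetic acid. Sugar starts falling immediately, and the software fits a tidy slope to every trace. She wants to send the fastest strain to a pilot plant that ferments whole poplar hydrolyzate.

Notice that her seeds grew on xylose. Those traces fall immediately because the cells arrived with the necessary enzymes already made. At the plant, they will use glucose first and then have to build that machinery while coping with acetic acid. Adaptation may have improved precisely this ability. A strain that is slightly slow once induced can win comfortably if it keeps its pace after glucose while its parent loses more than half. Another may excel only when induced. To find both kinds, she needs both histories.

So what should she do? First, she divides each strain, including the parent, between two defined media, identical except that one has 50 g/L glucose and the other 50 g/L xylose.

Second, she harvests at a matched stage and checks that sugar is still present, because cells that exhaust glucose can begin escaping repression. She washes them without sugar and promptly loads them at an optical density of 40 to 50.

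Third, over several runs, she gives both inocula 60 to 75 g/L xylose with 0, 5, 10 and 15 g/L acetic acid, holding pH and aeration equal. The acid-free vessels reveal whether a strain switches better generally or specifically under stress.

Fourth, she calculates q, the fall in xylose concentration divided by the product of elapsed time and mean biomass concentration, and records ethanol yield. Her common interval starts at loading and ends before any vessel exhausts its xylose. Don't let the software discard the lag!

Fifth, she ranks against the parent within each seed sugar, divides glucose-grown q by xylose-grown q to score switching, and tests for a strain-by-preculture interaction before pooling anything.

Finally, if the orders differ, she follows the glucose-grown one for this plant. The xylose-grown order would suit induced cells entering low-glucose liquor. She confirms her finalists in real hydrolyzate, checking rates per litre as well as per cell.

The evidence for reversal is narrow and the mechanism unproven, but this design tells her whether it happens in her strains.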